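Host depletion is meant to clear animal DNA out of milk so that scarce bacteria can be sequenced. I'd have guessed that ethanol preservation rules it out, by opening the bacteria to the DNA-digesting enzyme. Apparently enough of their DNA can persist anyway, and the reason is unknown. My note from this reading is that a cell and the evidence of it needn't be destroyed together.

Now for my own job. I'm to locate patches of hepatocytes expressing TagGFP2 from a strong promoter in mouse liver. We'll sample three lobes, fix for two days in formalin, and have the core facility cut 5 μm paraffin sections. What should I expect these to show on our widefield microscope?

My instinct says nothing until they're immunostained, but that is again judging the signal by how rough the treatment sounds. Embedding is my ethanol, and working fluorophore my bacterial DNA. No mechanism links them, but I could be making the same underestimate and paying two days for it.

Strongly expressed TagGFP2 can stay directly visible in paraffin sections of lung, probably through sheer abundance. Liver has considerable green background, and other labs' results are mixed, so dimmed but recognisable patches are only a possibility. I'll dewax a known positive, rehydrate, mount with DAPI and image through FITC filters, with no retrieval. Reporter-negative liver gets the same exposure. Then I'll immunostain the adjacent section. If it reveals many more cells, I'll use antibodies, and if the patches agree, I'll image the rest directly.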